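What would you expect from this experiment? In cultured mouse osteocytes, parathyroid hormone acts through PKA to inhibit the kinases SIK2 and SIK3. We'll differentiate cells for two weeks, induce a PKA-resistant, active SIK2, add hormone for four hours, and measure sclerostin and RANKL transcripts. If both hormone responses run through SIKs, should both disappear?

An effect of the construct on differentiation would be the obvious worry, but you induce it only afterward.

Notice instead that you shield one enzyme from a signal that also hits its relative. Where the two are interchangeable, one may suffice, but where their work differs, the unshielded one's targets keep responding. Hormone will still inhibit SIK3, so either response could persist and be wrongly called SIK-independent. I can't predict from the design whether one will.

If just one disappears, suspect that the isoforms divide the work before proposing another pathway. Knock down SIK2 and SIK3 separately, confirm that each spares the other, and measure both transcripts, adding a double knockdown if the singles are silent. Check that two distinct pan-SIK inhibitors mimic the persistent response and that depleting the receptor or PKA weakens it. Should the results implicate SIK3, test whether its PKA-resistant form blocks that response.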